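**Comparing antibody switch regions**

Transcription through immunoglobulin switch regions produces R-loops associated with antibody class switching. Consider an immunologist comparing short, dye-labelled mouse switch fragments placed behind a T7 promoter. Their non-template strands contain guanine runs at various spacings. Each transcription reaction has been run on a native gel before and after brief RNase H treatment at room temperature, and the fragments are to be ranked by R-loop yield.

The ranking should come from the untreated reactions. A displaced strand with closely spaced guanine runs can form a stable G-quadruplex (G4), making its R-loop partly resistant to RNase H. Scoring only digestible material therefore penalises some fragments more than others and may change their order.

Look for two shifted species: a faster R-loop containing a DNA G4 and a slower one containing a DNA:RNA hybrid G4. Excite the DNA dye directly, add their intensities, and divide by the whole lane's DNA signal.

Three controls support these assignments. Substituting ITP plus GMP for GTP weakens the hybrid and should eliminate both species. Substituting 7-deaza-GTP plus GMP should eliminate just the slower. Finally, untranscribed DNA slowly annealed in 100 mM KCl and 40% PEG-200 shows where G4 alone migrates. Exclude bands that match this marker or persist with ITP, pending further evidence.

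Resistance varies between laboratories, and the loop-length trend rests mostly on thymine loops. Test natural fragments with digestion time courses at 25 and 37 °C alongside the marker.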